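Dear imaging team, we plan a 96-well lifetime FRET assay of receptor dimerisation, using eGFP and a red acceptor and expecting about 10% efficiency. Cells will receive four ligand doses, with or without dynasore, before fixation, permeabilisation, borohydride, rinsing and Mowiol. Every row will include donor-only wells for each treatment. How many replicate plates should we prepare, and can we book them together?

Baseline drift across the plate would normally be our first concern, but your references in each row cover that.

What affects the booking is that half the wells receive a compound the others never see. If an additive emits where the label does, its light is assigned to the label, and replication merely repeats the error. In frozen leaves, for example, emission from one photosystem trails into the other's band and exaggerates the energy transfer between them. Your overlapping emitter is dynasore, and shortened lifetimes could be mistaken for extra dimers.

This drug glows in both your channels, and can survive every step you list and disperse through the Mowiol. Apparent eGFP lifetime can fall from around 2.0 to 0.7 ns. Just 15% of photons from a 0.7 ns contaminant would imitate your whole expected effect. Your treated references can expose this but cannot reliably correct it, as the fraction changes with expression and quenching.

Severity may differ with your protocol, so book one pilot before fixing plate numbers. Bring mounted cell-free, untransfected and donor-only wells, with drug and vehicle. We'll divide the drug-dependent counts in untransfected cells by total counts in expressing cells. Unless the predicted bias is well below 10% FRET, switch to dynamin knockdown. For the main run, allow time for acceptor anisotropy, which should fall wherever transfer is real.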